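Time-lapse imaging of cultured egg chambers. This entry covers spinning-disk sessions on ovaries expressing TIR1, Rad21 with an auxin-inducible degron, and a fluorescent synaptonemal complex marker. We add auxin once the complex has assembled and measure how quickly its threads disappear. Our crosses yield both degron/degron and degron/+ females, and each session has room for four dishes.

Use a baseline dish in which no Rad21 is degraded.

1. Pair degron/degron samples with and without TIR1, adding auxin to both. Omitting TIR1 keeps the control's protein intact.
2. Label treated degron/+ samples carrying TIR1 as partial loss. Removing incorporated subunits can weaken a structure despite haplosufficiency, so this baseline could conceal around half the effect.
3. Fill the fourth dish with treated degron/+ samples lacking TIR1. Reports vary between labs, and the evidence comes from other removal systems, so measure the heterozygous effect yourself.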